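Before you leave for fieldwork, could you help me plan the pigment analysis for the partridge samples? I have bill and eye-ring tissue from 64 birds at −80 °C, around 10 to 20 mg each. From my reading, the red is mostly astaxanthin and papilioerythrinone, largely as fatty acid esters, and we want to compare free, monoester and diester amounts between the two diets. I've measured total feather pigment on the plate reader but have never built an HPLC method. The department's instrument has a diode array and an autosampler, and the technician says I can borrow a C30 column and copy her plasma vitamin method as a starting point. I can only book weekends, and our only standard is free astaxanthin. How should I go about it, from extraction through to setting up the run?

I'd run unsaponified extracts on the C30 and report all three classes as astaxanthin equivalents. Spend the first weekend practising on spare tissue.

Weigh each sample, bead-mill it cold in 0.5 mL acetone with 0.1% BHT, spin, and re-extract with MTBE until colourless. Working in dim light, dry the combined extracts under nitrogen and store frozen. Just before loading, dissolve in 100 µL MTBE, add 100 µL methanol and spin again.

The plasma method may end before diesters elute. Try methanol/MTBE/water at 81:15:4 for A and 6:90:4 for B, running 0 to 100% B over 50 minutes, holding for five and re-equilibrating for ten. For a 4.6 mm column, use 1 mL/min, 25 °C and 10 µL injections. Record 470 nm plus spectra, and calibrate from about 0.05 to 10 µg/mL.

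Her method may also chill the tray, which can bring diesters out of solution even with MTBE present. Start at 20 °C with tightly capped amber vials, relying on the BHT to limit oxidation.

Free pigments elute first, then monoesters, then diesters. Check the boundaries on a pooled extract, ideally by LC-MS, since spectra cannot distinguish ester classes. Otherwise, follow a cholesterol esterase time course, as ordinary saponification oxidises astaxanthin.

Allow about four weekends for 128 extracts, randomising diets across batches and injecting the pool every ten samples. Stability varies with pigment and concentration, so first inject your reddest extract repeatedly over a weekend in the tray. If only the diesters fall, dilute or add MTBE. If all classes fall, suspect degradation and load daily.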